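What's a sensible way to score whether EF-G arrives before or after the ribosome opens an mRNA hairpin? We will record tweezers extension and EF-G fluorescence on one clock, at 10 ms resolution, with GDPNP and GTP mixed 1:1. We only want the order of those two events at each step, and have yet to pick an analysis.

Best answer: A mixture of blocker and substrate can complicate timing, because a bound enzyme may swap one for the other. EF-G probably does this on the ribosome, so its stalls lengthen severalfold as GDPNP's share rises. Anyone measuring departure needs a ratio titration, with slow lifetime and fraction fitted separately.

Exchange may well occur in your traces too. But it acts on a factor that has already arrived, and prolonging its stay cannot reverse the order of arrival and opening. Keep your single mixture. Run ordinary change-point detection on each channel, align the traces on the opening step, and count how often fluorescence rises first, scoring same-frame events as unresolved.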